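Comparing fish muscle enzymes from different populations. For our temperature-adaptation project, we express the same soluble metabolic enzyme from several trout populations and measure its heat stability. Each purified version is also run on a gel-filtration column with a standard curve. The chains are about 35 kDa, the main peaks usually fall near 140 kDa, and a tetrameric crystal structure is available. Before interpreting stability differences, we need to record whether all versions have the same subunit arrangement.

Most people would first divide 140 by 35, see that four matches the crystal, and call every version a tetramer. Yet the column sorts by hydrodynamic size, and a compact or partly dissociating hexamer can emerge in that position too. Similar traces can therefore conceal different assemblies.

1. Line up all the sequences with the crystallised one and highlight cysteines. A population's single substitution could introduce a disulfide and change the dominant form.

2. Examine each version by SDS-PAGE, both with and without reducing agent. A reducible 70 kDa band points to linked pairs that could join into larger complexes. Follow it up by comparing native masses with and without DTT, or by removing the cysteine.

3. Give priority to direct mass measurement, using two instruments where possible, to tell 140 from 210 kDa. Native mass spectrometry works at roughly 0.2–40 µM in volatile buffer, though peak abundances are only relative. Mass photometry works near 100 nM but may lose these monomers. Multi-angle light scattering avoids shape bias but averages overlapping species.

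4. Test several concentrations, including that of the stability assay, at early and late times after dilution. Redistribution shows equilibrium, and a dimerisation step follows Kd = [monomer]²/[dimer]. Coexisting forms at constant ratios point towards covalent or kinetic trapping.

5. If you add small-angle X-ray scattering, model the entire curve with mixtures, allowing assemblies never crystallised. Forward scattering alone is an average that depends on an accurate concentration.

6. Let AlphaFold Multimer suggest possibilities only. Vary the copy number and screen models with ipTM over 0.85 for clashes and symmetry gaps. It can miss hexamers and cysteine effects.

7. Reconcile the methods at comparable concentrations, and document each variant's species with buffer, concentration and redox state. Mark column-only assignments as provisional. A disulfide seen after purification may not exist in the fish, so test that separately before calling it an adaptation.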